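This method is for ranking developmental processes by how much gene expression they need, using β-estradiol-inducible XVE/LexA rescue of a Physcomitrium patens knockout. A series that starts at 1 nM or rises tenfold can miss intermediate states. In moss lacking all ROP GTPases, continuous ROP2 induction partly restores polarity at 0.02 nM, allows occasional tip growth at 0.2 nM, yields some caulonemata at 0.4 nM and gives nearly normal growth at 0.9 nM. Some other lines need a thousandfold more, about 1 µM, for maximal induction.

ROP rescue comes in stages because different processes need different total amounts of ROP. Up to 0.4 nM, transcripts stay near the RT-qPCR detection limit, and each dose step probably raises expression too little to resolve. Locate low thresholds by phenotype and report them as a rank order by dose.

Check your line at 0, 0.02, 0.2, 0.4 and 0.9 nM and 1 µM, beside wild type with solvent or 1 µM. Compare phenotypes throughout, and transcripts at the top two doses, before declaring a plateau or failed rescue.

If the low doses differ, first try closer spacing around the transitions. If 1 µM adds expression or rescue, titrate between 1 nM and 1 µM.

One way to run the series starts with preculture on 1 nM estradiol, which allows protoplast isolation from the otherwise ROP-null line. Regenerate protoplasts for two days on PRMB medium, then transfer them to BCDA medium with estradiol, dissolved in DMSO and added after autoclaving. Score cell shape, cell length and caulonema frequency five days after isolation. Move colonies to ammonium-free BCD at the same doses and score gametophores four weeks after isolation. Confirm that uninduced colonies return to the null phenotype.

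Divide transgene transcript abundance by the summed wild-type abundance of all family members, and compare phenotypes with partial knockouts. ROP2 at 0.9 nM restores about half the family total and mimics double knockouts, including their excess caulonemata. Expression can stay below the family total even at higher doses. Measure it before blaming poor growth on weak induction, because a roughly thirtyfold ROP excess also impairs growth, and a strongly expressing line reaches that at just 1 nM.

The ROP2 thresholds apply to one construct at one locus, although TAW2 induction also alters moss development at 0.5–1 nM. With 24-hour immersion, reporter transcripts keep rising from 1 nM to about 1 µM. A broad series suits work needing only maximal expression. For graded rescue with any new gene, locus or induction schedule, start with the sub-nanomolar series plus a 1 µM plate.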